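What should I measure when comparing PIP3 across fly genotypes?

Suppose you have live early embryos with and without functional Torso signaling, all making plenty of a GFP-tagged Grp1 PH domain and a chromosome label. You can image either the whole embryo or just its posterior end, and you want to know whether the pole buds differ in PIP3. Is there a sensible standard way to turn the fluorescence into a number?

An abundant Grp1 probe can accumulate at the poles, and even extend its territory, when Torso signaling is absent. Other lipids may recruit it, though that is unproven. Overall brightness can thus overstate mutant PIP3.

Instead, follow individual buds, dividing each one's average membrane signal by its average cytoplasmic signal, and pool these into embryo means. Line up the movies by mitosis and compare at cycle 10 metaphase, because looking 150 seconds too soon can miss the drop. Evidence is sparse, so plot every time point to verify this in your flies.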